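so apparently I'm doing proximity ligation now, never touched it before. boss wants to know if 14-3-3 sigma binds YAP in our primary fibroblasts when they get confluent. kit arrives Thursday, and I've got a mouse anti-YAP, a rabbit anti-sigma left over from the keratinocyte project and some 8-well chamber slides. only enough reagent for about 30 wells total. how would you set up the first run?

Before Thursday, check that your fibroblasts actually express sigma. It's abundant in keratinocytes but largely epithelial, and often undetectable in fibroblasts. Other 14-3-3s are plentiful and also bind YAP, so weak cross-reactivity that was harmless in keratinocytes could produce all your dots, even rising with confluence. Blot sparse and confluent lysates beside keratinocyte lysate for sigma and pan-14-3-3. The isoforms run close together, so confirm any sigma band by knockdown. If sigma is undetectable, save the kit and suggest a rabbit pan-14-3-3 or zeta antibody to your boss.

Meanwhile, titrate both antibodies by ordinary immunofluorescence, trying 1:100 to 1:500. Fix in 4% paraformaldehyde for 15 minutes and permeabilise in 0.2% Triton for 10. Confirm that YAP shifts to the cytoplasm in your dense cultures, which may take a couple of days at confluence.

If that all works, spend eight wells on the first run: two sparse, two confluent, two confluent with one primary each, one with neither, and one of confluent keratinocytes as the positive. All get both probes. That leaves enough for two repeats and a verified sigma knockdown in the fibroblasts, which must remove the signal before you call it sigma. Omitting a primary or knocking down YAP removes dots whichever isoform is responsible.

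Assuming it's Duolink, block for an hour at 37 °C and add primaries overnight at 4 °C. Then do probes for 60 minutes, ligation for 30 and amplification for 100, all at 37 °C in a humid box. Use room temperature wash buffers and never let wells dry, as that creates background. A 40 µl reaction covers about 1 cm², so remove the chambers and ring each well with a hydrophobic pen.

Take z-stacks of five to ten fields per well at fixed settings. Count dots per cell and per cell area, since confluent cells spread less. You want counts well above the single-antibody controls. PLA only shows proximity within about 40 nm, so back up a positive with co-IP, which is also your fallback if the antibodies stain poorly.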